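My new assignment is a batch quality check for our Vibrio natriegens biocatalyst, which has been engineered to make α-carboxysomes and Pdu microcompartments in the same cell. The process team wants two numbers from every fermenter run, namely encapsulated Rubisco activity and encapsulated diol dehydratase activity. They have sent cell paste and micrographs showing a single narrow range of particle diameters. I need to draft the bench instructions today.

Those two numbers will need two preparations. Particles can look identical, and even exchange shell proteins, without purifying together, so one extraction could make me reject a good batch. My instructions will say to portion each sample while the cells are intact, follow the established carboxysome method for one portion and the established Pdu method for the other, and measure Rubisco and dehydratase in each. I cannot assume a merged shortcut recovers both. Since the evidence comes from a different host, I will first validate both methods on strains carrying each operon alone.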